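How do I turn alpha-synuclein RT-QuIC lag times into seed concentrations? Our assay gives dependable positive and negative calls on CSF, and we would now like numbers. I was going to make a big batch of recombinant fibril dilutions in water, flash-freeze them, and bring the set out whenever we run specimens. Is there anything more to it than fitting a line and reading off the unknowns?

Yes. The curve holds only if you control both diluent and freezing history. Fibrils diluted in water can seed markedly faster after one liquid nitrogen freeze and room-temperature thaw, and more so after five. Weak dilutions shift most, while fibrils in CSF show no obvious change. Your batch could make specimens read too low.

1. Store concentrated stock in single-use aliquots and dilute on the day. Log freezing before and after dilution separately.
2. Make the standards for your specimens in seed-negative CSF.
3. Spike an equal dose into negative CSF from several donors, alongside water or buffer. CSF accelerates some laboratories' assays and strongly inhibits others, and donors can differ by hours. Allow longer runs and call quantities across donors approximate.
4. Put whole dilution series through zero, one and five cycles in each diluent. Run them together in replicate wells, in three independent experiments, with unseeded controls that must stay flat.
5. With identities hidden, score lag as the last reading before fluorescence leaves baseline. Fit lag = a − b × log10(concentration) over the straight region.
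6. Calculate apparent/true concentration = 10^(−Δt/b), where Δt is sample lag minus standard lag at the same dose. A sample trailing by b hours reads tenfold low. Compare slopes too, since one offset cannot repair an uneven shift.
7. Record red cell counts. Even invisible blood can add hours and lower your estimates.

Don't judge potency by the seeds' own thioflavin T signal, which can fall as activity rises. If you use frozen water leftovers for practice, book the usual run length until you have measured how much earlier they rise.

The freezing evidence comes from one laboratory, which is why step 4 matters. It may not extend to patient seeds, other fibril preparations, slow freezing or long storage.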